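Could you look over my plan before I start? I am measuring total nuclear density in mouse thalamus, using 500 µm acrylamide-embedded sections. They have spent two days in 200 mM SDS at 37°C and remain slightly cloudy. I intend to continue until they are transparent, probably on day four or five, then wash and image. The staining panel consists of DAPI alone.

Your schedule is reasonable. Extended clearing becomes a concern when antibodies must recognize proteins. In sections like yours, immunolabeling tends to be best after one to two days and loses depth by the third, probably through epitope damage. That pattern varies among laboratories, so anyone using antibodies should check each one's signal against depth and set the time accordingly.

Your only stain is DAPI, which binds DNA and needs no protein epitope. You have no antibody timing to optimize, and reducing cloudiness will help you separate deep nuclei. Go ahead as follows.

1. Keep clearing, inspect daily and stop when the sections are evenly transparent.
2. Wash for a day in PBS with 0.2% Triton X-100.
3. Stain with DAPI and equilibrate in your usual index-matching medium.
4. Image the entire thickness, making sure that central nuclei are resolved.
5. Segment nuclei in three dimensions and divide their number by the sampled volume.

Handle all sections alike, and account for swelling or shrinkage when you report density.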